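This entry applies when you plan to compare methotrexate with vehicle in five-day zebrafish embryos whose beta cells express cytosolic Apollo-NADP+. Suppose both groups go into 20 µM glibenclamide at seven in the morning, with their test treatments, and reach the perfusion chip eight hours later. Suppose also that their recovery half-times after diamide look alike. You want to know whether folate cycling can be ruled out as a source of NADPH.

A recovery trace has both a speed and a final level, and one can change without the other. In these stressed cells, an hour of methotrexate lowers the final NADPH/NADP+ level with no detectable effect on half-time. Eight hours of methotrexate removes even that drop, so reanalysing co-treated fish will not rescue the experiment.

To correct the dosing, keep glibenclamide on for the full eight hours and introduce 50 µM methotrexate or vehicle with one hour left. Offset the start times so that every embryo receives the same exposures.

To correct the analysis, record baseline for five minutes, 10 mM diamide for five and washout for ten. Fit these separately, with no requirement to return to baseline. Subtract anisotropy at minute 5 from anisotropy at minute 20, and also find when each fish completes half of its own recovery. Verify that resting values and the depth and speed of oxidation match between groups.

Do not exclude folate cycling on the original comparison. Repeat it with the late dose and look for a more negative plateau shift.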